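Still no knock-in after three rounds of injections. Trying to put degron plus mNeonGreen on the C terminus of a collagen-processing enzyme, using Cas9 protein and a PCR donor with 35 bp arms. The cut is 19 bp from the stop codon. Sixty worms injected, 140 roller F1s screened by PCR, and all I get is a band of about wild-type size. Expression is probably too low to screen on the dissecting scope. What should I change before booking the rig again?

Check the screen and the guide first. Flanking primers favor the short wild-type product and can miss a roughly 1 kb insertion in heterozygotes, so retest any saved lysates with one primer inside mNeonGreen and one outside the arm. Also Sanger sequence 10 to 20 of those wild-type-sized bands. Mixed traces starting at the cut mean Cas9 works and repair is the problem, while uniformly clean traces call for a new guide or fresh Cas9.

My main suspect is the 19 bp gap, which lets repair finish without copying the tag. Use a guide within about 10 bp if possible. Otherwise, silently recode the intervening coding sequence, start the homology arm beyond the cut, and destroy the PAM or seed to prevent recutting.

Use purified donor at about 25 ng/µL, melted at 95°C and cooled before adding it to preassembled Cas9 RNP. Screen nonrolling siblings as well as rollers from the two or three plates with the most rollers, since edits often turn up in them.

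If that fails, use 120 bp arms or a plasmid with 500 bp arms and hygromycin selection. Before reordering, check the protein's topology. Many collagen-processing enzymes are secreted or in the ER lumen, where TIR1 cannot reach the degron, and a C-terminal tag can mask an ER retention signal.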